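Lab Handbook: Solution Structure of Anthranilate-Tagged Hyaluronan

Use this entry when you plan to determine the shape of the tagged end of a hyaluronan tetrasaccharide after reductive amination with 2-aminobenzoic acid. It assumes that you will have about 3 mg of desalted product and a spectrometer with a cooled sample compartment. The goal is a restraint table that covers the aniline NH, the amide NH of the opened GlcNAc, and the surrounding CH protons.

1. Dissolve one portion to 1 mM in 95% H2O/5% D2O, without buffer. Ordinary water keeps the NH sites visible, and many buffers hasten exchange.

2. Adjust to pH 9.4 and cool to 5 °C. This is the step that matters most. The familiar choice of pH 6 to 8 assumes that the amide will be lost above 9, yet 9.4 is this molecule's best pH for observing both linker protons.

3. Acquire a 1D spectrum without presaturating water, since saturation can transfer to exchanging protons. Read the three-bond couplings from the NH multiplets.

4. Prepare another portion at 3 mM in 100% D2O, pH 6.0, and collect NOEs at 5 °C with 700 ms mixing. This supplies distances between CH protons, which you need because usable NH NOEs at pH 9.4 aren't assured.

5. Overlay the nonexchangeable signals from the two tubes. Expect negligible shift differences, which supports treating them as one structure.

6. With that agreement confirmed, enter the couplings and NOEs in one table and fit the tagged end as several conformers.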